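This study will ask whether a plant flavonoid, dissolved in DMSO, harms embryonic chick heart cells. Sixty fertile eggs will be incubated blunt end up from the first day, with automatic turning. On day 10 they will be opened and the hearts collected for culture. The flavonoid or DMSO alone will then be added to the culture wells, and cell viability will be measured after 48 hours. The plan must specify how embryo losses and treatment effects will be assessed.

**Handling assessment.** Chick embryos and DMSO together raise a familiar concern. When the solvent is injected into the air sac early in development, leaving the egg standing for even a few minutes increases mortality. In this study, however, DMSO is first used in the culture wells. The eggs receive no liquid and undergo no sudden change of posture, so ordinary upright incubation with turning is suitable.

**Embryo losses.** Infertile eggs and embryos that die before collection will be reported separately as features of the source material. They precede treatment and will not enter the toxicity estimate.

**Treatment comparison.** Each independent cell preparation will supply wells for every flavonoid concentration and for the vehicle control, with the same final DMSO concentration throughout. Replicate wells will be averaged, and viability will be expressed relative to the control from that preparation. Preparations will be the units of replication for estimates and confidence intervals.

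**Decision.** No adjustment for egg position is required. The eggs will remain in the standard trays until collection on day 10.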